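A hasty reader, seeing that older people with less of a spinal fluid protein have freer water diffusion in their white matter, would infer a biological link. Yet enlarged fluid cavities in the brain may both dilute the protein and contaminate the scan. A measure that responds to something incidental can single out people who merely have more of that thing.

**Exercise**

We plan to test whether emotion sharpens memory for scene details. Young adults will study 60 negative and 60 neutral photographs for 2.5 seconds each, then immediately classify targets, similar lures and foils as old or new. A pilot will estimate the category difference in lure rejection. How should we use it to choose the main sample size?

**Solution**

First ask what else could raise the outcome, because extra participants only make a biased difference more precise. Detecting an alteration corresponds to the tissue damage of interest, and failing to retrieve the original corresponds to cavity size. Both increase rejections. Neutral scenes tend to lead on such scores, so you could carefully power a study to conclude, wrongly, that emotion blurs detail.

Cavities can be measured on the existing scans, but a recorded "new" doesn't reveal whether the original came to mind. Change the pilot itself by adding "similar", with standard instructions and foils in both categories. Calculate P(similar | lure) − P(similar | foil), which can rank the categories in the opposite order. Base the sample size on the variability of participants' negative-minus-neutral differences in this index, and on the smallest difference worth detecting.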